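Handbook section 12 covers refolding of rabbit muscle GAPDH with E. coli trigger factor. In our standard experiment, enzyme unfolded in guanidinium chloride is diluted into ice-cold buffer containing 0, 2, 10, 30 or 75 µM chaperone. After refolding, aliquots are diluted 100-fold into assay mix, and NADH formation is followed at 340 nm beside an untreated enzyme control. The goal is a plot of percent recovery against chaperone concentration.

Most people would first compare initial rates. These increasingly undercount recovery as chaperone rises, because nearly folded subunits keep rebinding trigger factor, which delays their assembly into active tetramers.

1. Pilot the 75 µM sample, because it lags longest. Try 30–60 minutes, reading every 10 seconds, and extend until the slope stops rising.
2. Match enzyme amounts and dilutions, because assembly depends on concentration. Supply enough substrate to outlast a lag of ten minutes or more.
3. Start reading immediately, because the control is fastest early.
4. Locate and fit each trace's steepest sustained linear segment with a sliding window, because no single interval suits every sample.
5. Subtract the blank slope from each fitted slope, divide sample by control, and multiply by 100. This yield includes subunits that were ready to assemble.
6. Report the lag separately, as the time where the fit crosses the starting absorbance, so that delay is distinguished from loss.
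7. Mark yields as lower bounds if substrate depletion or product accumulation intervenes, because the full rate was never reached.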